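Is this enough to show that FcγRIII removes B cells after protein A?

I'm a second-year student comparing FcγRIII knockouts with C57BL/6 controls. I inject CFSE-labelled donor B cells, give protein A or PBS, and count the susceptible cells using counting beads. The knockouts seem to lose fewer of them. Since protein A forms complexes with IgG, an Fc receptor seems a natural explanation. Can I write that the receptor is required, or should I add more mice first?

More mice in that design won't resolve it. Deleting an immune gene can also change the animal's antibodies, so your strains may be making different complexes. A total IgG ELISA can't rule that out, because some subclasses support depletion well and others barely at all.

Supply both strains with the same IgG and ask whether they still differ. Run your four groups again alongside four that get 1 mg of polyclonal human IgG intraperitoneally, all from one lot. Stay away from monoclonals, since the challenge can then kill the mice. Pre-bleed for totals and subclasses, supplement 24 hours before transferring pooled cells, and challenge four hours after transfer. Count cells and check serum IgG at 72 hours.

Work out 1 − (treated target recovery / mean PBS recovery) against matching genotype and IgG controls, and give the gap a confidence interval. Make sure IgG alone doesn't lower recovery.

If the knockouts still deplete poorly, your explanation is more convincing. If they now match controls, the receptor isn't required in that setting, though it might still contribute a little.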